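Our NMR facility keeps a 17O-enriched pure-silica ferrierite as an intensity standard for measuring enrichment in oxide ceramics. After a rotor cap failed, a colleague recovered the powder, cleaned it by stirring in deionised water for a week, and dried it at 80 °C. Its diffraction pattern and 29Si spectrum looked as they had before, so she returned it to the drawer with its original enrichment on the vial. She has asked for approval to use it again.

The standard needs recalibrating first. Even a hydrophobic, low-defect zeolite admits a little water, which breaks and re-forms Si–O–Si bonds at room temperature. Ordinary oxygen replaces the label while the structure stays much the same, so neither of her checks shows that the enrichment survived.

For ferrierite stirred for a week, allow for losing about a tenth. This is only a rough guide, inferred from label uptake. If a fraction f has exchanged, the signal per milligram falls to about 1 − f of its old value, and every enrichment calculated from the vial's figure is too high by a factor of 1/(1 − f). Here that means an overestimate of roughly 10%.

She should weigh the dried powder and record a short-flip-angle 17O MAS spectrum alongside a standard of known enrichment that has stayed dry. Comparing mass-normalised intensities, with allowance for oxygen content, gives the new value, uncertain by several percentage points. Triple-quantum MAS will confirm that the label is in Si–O–Si sites. From then on, the standard should be kept dry.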